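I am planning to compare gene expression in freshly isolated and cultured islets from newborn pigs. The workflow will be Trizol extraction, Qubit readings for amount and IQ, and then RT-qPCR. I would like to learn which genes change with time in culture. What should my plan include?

Add electrophoresis ahead of reverse transcription, ideally a Bioanalyzer RNA integrity number for each extract. Presume that RNA from culture days 0 and 1 is degraded until it passes. In these islets, badly degraded RNA can earn an acceptable IQ and, on limited evidence, amplifies poorly, which you could misread as low expression. Compare only groups with adequate, similar integrity, starting at day 3 if the early ones fail. Until IQ has proved that it catches your own degraded samples, let the traces decide what proceeds.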